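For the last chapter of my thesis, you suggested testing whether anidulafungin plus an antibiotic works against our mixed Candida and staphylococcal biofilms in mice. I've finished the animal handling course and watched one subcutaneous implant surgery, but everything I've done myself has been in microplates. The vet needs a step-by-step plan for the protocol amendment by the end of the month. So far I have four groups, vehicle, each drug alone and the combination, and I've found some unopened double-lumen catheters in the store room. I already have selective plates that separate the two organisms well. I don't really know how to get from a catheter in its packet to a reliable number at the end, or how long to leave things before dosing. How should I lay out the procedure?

I'd implant precolonized segments, wait 48 hours and treat for seven days. Add a fifth group, culled when dosing starts, to show whether treatment reduces the established burden.

1. Check that the catheters are in date and have no antimicrobial coating. Cut 1 cm pieces aseptically and split them lengthwise, opening both lumens. Intact lumens have no flow and plug with tissue and immune cells, which can make an active drug look ineffective. Soak overnight in serum at 37 °C.
2. Incubate with both organisms, starting around 10^6 cells/mL each in RPMI, for 90 minutes at 37 °C, fully submerged. Rinse, and count three spare pieces.
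3. Under supervision, implant two or three pieces beneath the back skin, using isoflurane, analgesia and warming. Lay them opened side down against the tissue, and check that none has flipped or overlaps before closing.
4. Randomize at 48 hours and start dosing. Anidulafungin at 10 mg/kg intraperitoneally daily is a reasonable start. Agree the antibiotic regimen with the vet, and match vehicle injections.
5. Record weight, wounds and behaviour daily, with explicit humane endpoints.
6. Cull 24 hours after the last dose, noting orientation and any plugging. Rinse each piece, sonicate for ten minutes in 1 mL PBS in a bath, vortex and plate dilutions on both selective agars.
7. Average log CFU per mouse for each organism, comparing the combination with each single drug.

Write in an untreated pilot of about six mice, half harvested on day two and half on day nine, to confirm that both organisms persist and refine group sizes (provisionally eight). Splitting doesn't guarantee a response, so also pilot the antibiotic against vehicle with staphylococci alone, since Candida can protect them. Ask about dexamethasone as a contingency if Candida clears, and rehearse recovery in vitro first.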